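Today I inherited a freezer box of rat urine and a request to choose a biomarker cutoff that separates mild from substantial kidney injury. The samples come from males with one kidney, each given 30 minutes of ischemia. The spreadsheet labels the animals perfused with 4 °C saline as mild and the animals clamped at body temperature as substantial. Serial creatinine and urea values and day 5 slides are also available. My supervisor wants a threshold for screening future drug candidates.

A rat kidney flushed with cold saline can be injured more severely, and for longer, than one left warm and blood-filled for the same 30 minutes. Warm clamping that brief is mild. My labels could therefore be reversed, and a cutoff fitted to them could reward drugs that make injury worse.

Before fitting anything, I will plot creatinine and urea by procedure and have necrosis scored blind. I expect clamp-only animals to be improving by day 3 and largely healed by day 5, with saline animals still impaired. Findings vary among laboratories, so that expectation needs checking against our own material. I will then label each rat by its measured injury, fit the threshold, and validate it in fresh animals.

If the drug screen needs a low-injury flush, I will specify histidine-tryptophan-ketoglutarate preservation solution at 4 °C. It causes less damage than saline and does best at that temperature, while saline is similarly harmful at 4 and 15 °C. The validation should compare both fluids under identical surgery, with sham, clamp-only and repair-only controls.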